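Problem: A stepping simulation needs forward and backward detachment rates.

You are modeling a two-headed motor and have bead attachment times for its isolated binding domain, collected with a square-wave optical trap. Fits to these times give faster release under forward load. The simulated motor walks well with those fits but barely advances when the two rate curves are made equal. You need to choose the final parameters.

Likely issue: The model's motion depends on a difference that the assay may have created. A trap jump can load a bond at thousands of piconewtons per second, and the subsequent lifetime may reflect that history. Adding events or trimming early releases cannot undo this.

Action: Remeasure the same preparation with slow ramps before fixing any parameters.

1. Sweep the stage back and forth under a stationary trap, using 0.06 pN/nm and 90 nm/s for a strong binder.
2. Accept only attachments formed at zero force.
3. Fit lines to the final 200 ms before ruptures to obtain the actual loading rate r(F).
4. Compute k(F) = r(F)p(F)/S(F) for each direction, where p is rupture-force density and S is the fraction still bound. Bootstrap the intervals.
5. Plot these curves over the jump rates.

If they agree, keep your fits. Otherwise, simulate with the ramp rates and describe the asymmetry as protocol dependent. The effect has been shown for one dynein fragment, and the loading spike remains a suspected cause. Varying the jump's rise time can probe it.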